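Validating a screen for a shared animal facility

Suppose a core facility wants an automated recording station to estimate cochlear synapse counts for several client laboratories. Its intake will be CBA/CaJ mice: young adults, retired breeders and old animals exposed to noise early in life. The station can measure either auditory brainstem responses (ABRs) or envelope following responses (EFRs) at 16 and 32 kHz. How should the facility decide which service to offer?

A quick validation with the ABR at the conventional 80 dB SPL would wrongly make it look like the inferior technique. A good EFR does beat that recording. In this population, however, wave 1 amplitude at 60 dB SPL predicts counts about as well as the EFR, so the level programmed into the station can decide the winner.

Program 5 ms tone pips at both 60 and 80 dB SPL, stopping each average at 512 artifact-free trials. In the same ears, collect an EFR with 1000 Hz rectangular modulation at 70 dB SPL. Obtain histological counts at the matching cochlear places, fit a model for each measure, and compare errors on animals withheld from fitting.

The 60 dB model should miss by about two synapses per inner hair cell, an improvement of roughly half a synapse over 80 dB. Combining it with the EFR helps slightly more.

For broad loss, offer the 60 dB ABR as the basic screen, and add the EFR when a small gain justifies a longer session.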